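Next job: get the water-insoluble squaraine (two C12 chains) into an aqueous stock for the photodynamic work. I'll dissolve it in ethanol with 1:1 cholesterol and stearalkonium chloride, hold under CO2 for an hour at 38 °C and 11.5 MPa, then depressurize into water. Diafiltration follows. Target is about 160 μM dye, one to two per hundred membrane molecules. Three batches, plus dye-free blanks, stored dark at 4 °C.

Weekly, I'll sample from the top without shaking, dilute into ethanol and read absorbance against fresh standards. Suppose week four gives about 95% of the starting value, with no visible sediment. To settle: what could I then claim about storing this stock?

Dilution into ethanol breaks up the vesicles and dissolves the dye, so the assay measures intact chromophore in the upper liquid. Both degradation and settling would lower that reading. Unshaken sampling and fresh standards therefore make it a fair test of the two main ways of losing an insoluble dye, provided the vials are sealed against evaporation.

A bulky dye could disturb membrane packing and change vesicle size or charge. To undermine the storage result, however, it would have to cause flocculation or be expelled and precipitate. At one or two molecules per hundred, with C12 chains suited to anchoring in a cholesterol-rich bilayer, the disturbance should be small. Roughly half the membrane molecules are cationic, so the repulsion keeping vesicles apart should barely change. Substantial settling would also have lowered the reading.

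Ethanol would likewise redissolve any small dye aggregates that remained suspended. The low loading makes extensive aggregation unlikely, but this does limit the claim to dye content rather than its photophysical state.

The supportable claim is that the stock retains about 95% of its dye, intact by absorbance and dispersed without visible sediment, for at least four weeks in the dark at 4 °C. That is about 150 μM if the starting target is met, and it supports making batches ahead and dosing by measured concentration. Unchanged vesicle size or photodynamic potency would be separate claims, requiring light scattering or an activity measurement.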